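A subtractive cDNA library can fail to amplify because its first annealing step ran too long. I have been reading why: longer annealing improves enrichment for the wanted sequences, but uses up the single strands that must pair in the second step. What seems general is that driving one stage harder can undermine the final product.

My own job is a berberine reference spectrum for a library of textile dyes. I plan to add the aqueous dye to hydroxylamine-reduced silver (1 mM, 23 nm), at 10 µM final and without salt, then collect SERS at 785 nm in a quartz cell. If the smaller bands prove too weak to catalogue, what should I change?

I would instinctively push the loading further, yet loading also sets up something the measurement depends on, and improving one can spoil the other. Berberine concentration corresponds to annealing time, surface coverage to enrichment, and the enhancing silver aggregates to the pairable strands. Excess dye may reverse the particles' charge and restabilise them, though that is unconfirmed. Going to 100 µM would leave me with weak bands and an undeserved grudge against the colloid.

The remedies differ. The library can be rescued with extra polyethylene glycol, but I know of no equivalent here, so I should reduce the dose.

This system gives its best signal near 1 µM, severalfold less at 10-100 µM, and nothing at 0.1 µM. I'll mix one volume of 20 µM stock with nineteen of fresh colloid and measure at once. Monolayer estimates span the whole peak, and overdosed samples aggregate too, so I'll compare extinction spectra and seek the strongest band near 700 nm.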